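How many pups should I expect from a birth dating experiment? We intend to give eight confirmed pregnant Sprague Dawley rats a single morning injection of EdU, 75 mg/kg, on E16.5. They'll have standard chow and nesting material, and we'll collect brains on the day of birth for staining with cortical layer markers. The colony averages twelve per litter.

**Accepted answer**

Multiplying eight by twelve assumes that a large dose of your marker leaves its recipients unharmed for nearly a week. Research tools often injure cells when there is enough of them for long enough. A protein used to silence fly smell neurons, for instance, also damages their axons at high expression, so people use the mildest induction that works.

In your case the burden falls on the embryos, and 96 pups may well be an overestimate. Above about 25 mg/kg, even one EdU injection can reduce rat litter size, probably because damage emerges as labelled cells divide. The evidence is too thin to say how many you'd lose, and you shouldn't rely on injecting late to protect them.

Before compensating with extra dams, cut the dose to 25 mg/kg. The range from 10 to 25 labels neurons clearly with little effect on litters, so roughly 96 becomes a reasonable expectation. Stagger the pregnancies and count the first live births, entering lost litters as zero. If numbers are low and the signal is strong, go toward 10 mg/kg.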